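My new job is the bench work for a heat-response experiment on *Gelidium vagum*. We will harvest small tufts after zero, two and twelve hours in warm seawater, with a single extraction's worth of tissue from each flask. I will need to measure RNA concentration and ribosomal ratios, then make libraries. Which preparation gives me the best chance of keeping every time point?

With one attempt per flask, recovery matters most. Reaching for CTAB and lithium chloride because *G. vagum* is full of agar would forfeit roughly three quarters of the obtainable RNA, possibly more, and leave the remainder less intact. The specialist PowerPlant kit yields poorly here too.

What works in this species is guanidine without phenol, followed by silica binding, although the explanation remains open. The ordinary RNeasy Plant Mini kit does exactly that. I will rehearse on stock culture, then use that kit and DNase for the whole time course.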